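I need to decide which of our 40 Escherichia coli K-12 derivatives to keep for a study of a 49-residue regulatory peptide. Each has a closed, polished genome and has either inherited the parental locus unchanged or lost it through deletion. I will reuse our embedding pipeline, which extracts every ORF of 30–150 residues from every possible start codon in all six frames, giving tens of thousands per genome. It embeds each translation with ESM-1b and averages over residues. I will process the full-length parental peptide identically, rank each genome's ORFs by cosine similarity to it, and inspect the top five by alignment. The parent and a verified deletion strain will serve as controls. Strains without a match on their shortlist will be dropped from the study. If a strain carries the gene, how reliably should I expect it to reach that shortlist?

The strains have either the unchanged parental locus or a deletion, so I am looking for an exact copy of the query. That makes this much easier than a search for homologs, where averaging ESM-1b over a short peptide might rank unrelated sequences above a diverged relative.

The first issue is whether the right ORF gets into the candidate set. At 49 residues it is well inside the length window. A pipeline that kept only the longest ORF per stop codon could substitute an extended version, but mine takes every start, so the exact peptide should appear alongside any longer or shorter forms. Closed, polished genomes leave little room for a contig break or false frameshift. A quirk in translating an alternative start codon would affect the parent too, so that control would expose it.

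Next is whether tens of thousands of mostly spurious ORFs could crowd it out. The same sequence processed the same way gives the same vector, so its cosine similarity to the query is 1, apart from rounding. Nothing can score higher. Nested ORFs from the same locus may come close and fill other places in the top five, but they should sit below the exact copy, and they would point me to the right locus anyway. An identical copy elsewhere would tie, but would also align as a match. The number of competitors therefore hardly matters.

Deletion strains will still return five candidates, possibly with high scores, because the ranking always has a top. Alignment deals with that: I am looking for all 49 residues, identical, and neither an unrelated ORF nor a remnant of a partial deletion will pass. The verified deletion strain will show me what a negative list looks like.

So I expect a carrier to reach the shortlist essentially every time, and in first place. I am very sure of this, because it follows from sequence identity and does not depend on the model understanding small peptides. I will run the pipeline as planned with the two controls and drop the strains with no match.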